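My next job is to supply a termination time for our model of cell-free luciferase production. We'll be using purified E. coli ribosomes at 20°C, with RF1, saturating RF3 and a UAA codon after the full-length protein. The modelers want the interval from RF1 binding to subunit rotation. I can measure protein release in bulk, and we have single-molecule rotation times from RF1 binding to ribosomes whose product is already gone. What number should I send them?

A quick sum of release and rebinding times would leave out any delay peculiar to first termination. With very short peptides at 20°C, that delay is about 30 s despite saturating RF3. It hasn't been established for full-length proteins, so I need to check our complexes.

I'll measure turnover with saturating RF3 and a fiftyfold excess of luciferase complexes over RF1:

Cycle time = amount of active RF1 / initial release rate

Alongside it I'll measure single-round release, using the same reagents and keeping both reactions at 20°C. A warmer test could hide what I'm looking for, since the short-peptide delay is down to about a second at 30°C.

If release itself is sluggish, I'll examine RF1 activity and methylation. If release and cycling are both fast, I'll treat the correction as small and send the sum. If the cycle is far longer than release plus the later steps, about 2 s, I'll follow labeled RF1 and intersubunit FRET on ribosomes still carrying luciferase, timing from first binding to rotation.

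Should we lack enough complexes for the bulk comparison, I'll go straight to timing those first bindings.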